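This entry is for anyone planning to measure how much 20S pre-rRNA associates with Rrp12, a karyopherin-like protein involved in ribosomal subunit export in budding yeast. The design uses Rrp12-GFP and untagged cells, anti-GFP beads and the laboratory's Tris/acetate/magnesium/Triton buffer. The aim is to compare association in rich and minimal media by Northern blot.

A hurried comparison would treat a weaker 20S band as weaker association, when the sample might simply contain less bait or less precursor. Measure both before interpreting it.

It would also be hasty to change buffers because Rrp12 resembles a transport receptor. With Crm1 as bait, the standard buffer can miss even known pre-ribosomal cargoes, which is a reason to try phosphate/NP-40 buffer. Here the bait is Rrp12, which recovers 20S strongly in the standard buffer.

1. Grow tagged and untagged cells in each medium and harvest at comparable densities. Each condition needs its own background measurement.

2. Prepare 20 mM Tris-HCl (pH 7.5), 150 mM potassium acetate, 5 mM MgCl2, 1 mM DTT and 0.2% Triton X-100. The magnesium helps keep particles intact.

3. Lyse the cells cold with protease and RNase inhibitors, clear the extracts and save input samples. Growth conditions can change how much 20S is available.

4. Incubate equal amounts of extract with 25 µl of anti-GFP beads for two hours at 4°C. Matching the inputs makes recovery comparable.

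5. Wash four times in the same buffer to remove unbound RNA. Keep the timing constant so that handling does not create a difference.

6. Use one fifth for an Rrp12 Western and extract RNA from the rest. Probe bound and input RNA for 20S, so that bait and cargo are measured from the same preparation.

7. Subtract the untagged background and divide bound 20S by recovered Rrp12. Report this ratio beside input 20S for independent cultures, so that changes in precursor supply remain visible.

Run both growth conditions in the standard buffer, and base the comparison on these normalized values.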